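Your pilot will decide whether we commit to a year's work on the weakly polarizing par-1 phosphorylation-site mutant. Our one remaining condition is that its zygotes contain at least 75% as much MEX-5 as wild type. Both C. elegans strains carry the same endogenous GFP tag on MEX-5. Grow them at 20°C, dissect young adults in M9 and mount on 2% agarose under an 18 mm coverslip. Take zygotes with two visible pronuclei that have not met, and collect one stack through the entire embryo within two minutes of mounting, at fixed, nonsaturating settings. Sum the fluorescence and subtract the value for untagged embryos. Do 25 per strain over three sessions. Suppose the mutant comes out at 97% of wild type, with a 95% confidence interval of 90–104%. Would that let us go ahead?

The interval sits well above 75%, so we need to ask whether anything could make a deficient mutant look normal. To turn a true 75% into 97%, a bias would have to favour the mutant by about 29%, and even reaching the lower limit of 90% takes 20%.

The obvious candidate is distribution, since wild type concentrates MEX-5 in the anterior and the mutant should spread it more evenly. Clipping the bright anterior would undercount wild type, but our settings are nonsaturating, and we sum the whole embryo. Signal also fades with depth, but the pad and coverslip lay embryos on their sides, so the gradient runs across the image and both halves span similar depths. The coverslip also squeezes them a little, which changes their shape without changing their GFP content.

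Could the mount alter the fluorescence itself? M9 sets the external salt and pH, but by this stage the eggshell and permeability barrier shield the cytoplasm. A coverslip can restrict oxygen, but two minutes is brief, and GFP that has already matured needs no oxygen to fluoresce. Agarose and the embryo both add background, which the untagged subtraction removes. Bleaching during one identical stack should cost both strains a similar fraction.

Then we have the tag, which could affect MEX-5 stability and takes time to mature. It is the same endogenous fusion in both strains, made maternally at the same temperature, and nothing here suggests a difference approaching the size we would need. Selecting zygotes before pronuclear meeting keeps their ages close and precedes any partitioning between daughter cells. Finally, 25 embryos per strain over three sessions is reasonable replication for a margin this wide.

So yes, that result would meet the condition, and we can be highly confident that the mutant zygotes contain at least 75% as much MEX-5 as wild type. We should go ahead.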